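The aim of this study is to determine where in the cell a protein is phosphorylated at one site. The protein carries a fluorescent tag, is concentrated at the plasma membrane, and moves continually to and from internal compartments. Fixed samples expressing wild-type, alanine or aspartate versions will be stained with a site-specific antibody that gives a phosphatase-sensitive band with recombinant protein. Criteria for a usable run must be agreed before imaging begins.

A hasty verdict would discard a good run because wild-type membranes were blank and the aspartate mutant stained. The phosphorylated form may be a brief internal pool, while a recognized mimic carries an epitope that no phosphatase removes. Recombinant bands do not predict cellular staining.

We will establish the criteria in this order.

1. Blot wild-type, dephosphorylated, alanine and aspartate proteins. Try the mimic as a detection control only if it is recognized and the dephosphorylated and alanine forms are weak or blank.
2. Predict the phosphorylated pool's location from mutant trafficking, looking inside if alanine slows uptake.
3. Stain wild type with and without a treatment that traps this pool. Treat alanine samples and knockouts lacking epitope-sharing relatives identically.
4. Score membrane and interior separately for intensity and tag overlap, deriving thresholds from independent runs.

Acceptance will require tag-matched mimic staining and an internal gain confined to treated wild type. Blank untreated membranes are allowed. Because support comes from a single antibody, we will confirm these patterns first, remembering that treatment may itself induce phosphorylation.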